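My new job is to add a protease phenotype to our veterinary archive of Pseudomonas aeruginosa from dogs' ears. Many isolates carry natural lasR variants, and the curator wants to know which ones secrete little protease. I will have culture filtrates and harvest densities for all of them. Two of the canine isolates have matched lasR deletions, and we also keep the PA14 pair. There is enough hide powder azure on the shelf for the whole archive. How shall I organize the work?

It would be easy to try hide on PA14, see the mutant drop, and carry on through the archive. That would validate it for PA14 alone. In some clinical backgrounds, a lasR mutant looks unchanged on hide while keeping only about a third or less of its activity on casein and elastin. Nobody knows why.

That is known for engineered mutants of early cystic fibrosis isolates. It isn't established for canine strains, natural variants or isolates without a parent, so I need to see how my own pairs behave.

I'll grow everything for 24 hours at 37°C, shaking, in synthetic cystic fibrosis medium, to stay with conditions where the comparison is understood. I'll dilute the filtrates with medium to correct for harvest OD600 and freeze aliquots for a single thaw. Each run gets all three known pairs, a dilution series of wild-type filtrate to check that lower activity gives lower readings, and an inactive control heated for 10 minutes at 95°C.

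Next I'll load 30 µL onto 6 mm paper disks on skim milk agar, incubate for 16 hours at 37°C, and take 6 mm off each clearing diameter. The pairs also go on hide, and through an established Elastin-Congo Red protocol if we have the reagent. Each mutant gets compared with its own parent.

If hide shows the same loss in both canine pairs, it is adequate for those two backgrounds under these conditions. The other ear isolates don't inherit that result. For those without a parent, I can describe low activity, but this measurement won't prove that lasR caused it.

I'll screen the archive on milk agar and label the column "casein clearing". Weak isolates will be flagged even if they look normal on hide.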